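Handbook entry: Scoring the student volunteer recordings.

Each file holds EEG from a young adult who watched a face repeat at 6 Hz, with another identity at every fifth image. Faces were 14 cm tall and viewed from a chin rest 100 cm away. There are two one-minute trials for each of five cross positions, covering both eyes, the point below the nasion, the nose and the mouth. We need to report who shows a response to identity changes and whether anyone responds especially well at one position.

Scoring becomes misleading when faces are around 3° tall, because the identity response is then so weak that only about one adult in seven passes at all five positions. Here the height is 2 × arctan(14/200), or about 8°. Detection has already leveled off by about 6.7°, so score these files in the usual way.

1. Confirm the 6 Hz response, which shows that the visual system followed the stream.
2. Select the harmonics of 1.2 Hz from the group spectrum so that everyone is scored alike. Exclude multiples of 6 Hz, which are not specific to identity.
3. For each volunteer and position, add the spectral segments centered on those harmonics and pool the occipitotemporal electrodes. This gathers a response that is spread over frequencies and channels.
4. Estimate noise from about 20 nearby bins. Leave out the adjacent bins and the two most extreme, which could distort the estimate.
5. Compute z = (target amplitude − noise mean)/noise SD and count values above 1.64 as detections. The test is one-sided because a response adds amplitude.
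6. Check the overall yield before comparing positions. Expect close to nine tests in ten to pass. The conservative estimate p^5 puts about half of volunteers passing throughout, and around two thirds would be unsurprising. These expectations are approximate.
7. Provided most pass throughout, subtract the noise mean from each amplitude. Flag positions more than 2.5 scaled median absolute deviations above the volunteer's own median, where the scaled value is 1.4826 times the median absolute deviation. Using medians keeps one strong position from inflating its own threshold.
8. Report detections and flags, confirming a flag by repeat recording before calling it a stable preference. Read an isolated miss alongside the other four positions, since occasional misses occur with a suitable display too.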